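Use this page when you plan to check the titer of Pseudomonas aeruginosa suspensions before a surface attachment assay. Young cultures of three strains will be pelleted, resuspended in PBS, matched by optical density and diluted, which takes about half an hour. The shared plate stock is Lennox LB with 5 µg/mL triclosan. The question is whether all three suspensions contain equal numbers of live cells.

1. Leave the shared plates aside. PBS handling plus triclosan cuts colony numbers by roughly 25–80%, depending on strain, even though this species is resistant. The reason is unknown.
2. Spread the PBS dilutions on triclosan-free Vogel–Bonner minimal agar, because it recovers as many cells as plain LB agar.
3. If you must use triclosan, replace PBS with LB broth at every step, which prevents the loss in pure cultures. Plate promptly, since LB allows growth.
4. Judge whether the suspensions match only from counts made by one of these routes.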